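How much does a normalisation quietly assume? Two things I've been reading make me wonder.

Luciferase screens for protein interactions often divide each pair's light output by a measure of how strongly both partners are expressed. Background can grow less than proportionally with that measure, so the division penalises abundant proteins and promotes scarce ones that don't interact.

In X-ray work on tendon, stretch is expressed relative to collagen's starting repeat spacing. The glycating agent methylglyoxal shortens that spacing, so treated fibrils look more extensible even when they finish at the same spacing as controls. In each case, the yardstick's behaviour gets credited to the specimen.

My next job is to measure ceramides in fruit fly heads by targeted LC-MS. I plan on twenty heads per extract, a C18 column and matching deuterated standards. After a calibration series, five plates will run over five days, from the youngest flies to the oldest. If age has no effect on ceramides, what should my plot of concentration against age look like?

I can expect a flat line only if a given concentration yields the same area ratio all week. The deuterated signal is my expression measure or starting spacing, and any change in its relation to the analyte will be credited to age. A slope rising 20% would give old flies 20% more ceramide, and a falling one would suggest depletion.

Sphingolipid ratios can drift over days even against exact labelled analogues, for reasons unknown. For fly extracts that's only a suspicion, with no predictable direction. Like the screeners, I should measure the relationship, though I'll have to do so repeatedly. I'll shuffle ages across plates, put a full curve and six pooled quality controls on each, and quantify against the curve nearest in time. Plotting slopes against injection time will test the suspicion, and the corrected controls should lie level before I believe any age trend.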